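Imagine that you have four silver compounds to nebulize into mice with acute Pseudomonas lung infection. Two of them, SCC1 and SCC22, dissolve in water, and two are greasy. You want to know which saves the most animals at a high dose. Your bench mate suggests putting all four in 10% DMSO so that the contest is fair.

It sounds sensible, but look at what happens to the soluble pair. In water, raising the dose maintains or improves their benefit, and you can expect about 70 percentage points over sham at the top. In 10% DMSO, raising the dose shrinks it, to perhaps 20 points or nothing. Your best compound could finish last.

Won't a DMSO sham take care of that? Well, the likely culprit is DMSO interacting with the dose, and a sham contains no drug for it to interact with. I say likely because different batches of mice and bacteria could be behind part of that gap.

So you put the soluble pair in sterile water. You reserve DMSO for the greasy pair, using as little as keeps both top doses dissolved, and you add a low dose to see whether their benefit falls too. You run an infected sham for each vehicle at the same time and subtract its survival from that of the matching treated groups. Then you report two rankings, one for each vehicle.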